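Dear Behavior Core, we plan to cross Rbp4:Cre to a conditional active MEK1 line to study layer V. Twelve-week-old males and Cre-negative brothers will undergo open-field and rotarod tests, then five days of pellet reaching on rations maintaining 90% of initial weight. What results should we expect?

Your cross lets a single identity marker choose cells throughout the animal, and such markers often include unintended populations. Ecologists face this when sequences classed as photosynthetic algae probably also come from cells without chloroplasts. Your unintended population is in the liver, so bodily illness could be read as a cortical phenotype.

Because Rbp4:Cre recombines there, expect enlarged livers. Also expect shorter open-field distances with normal rotarod performance. Report the reduction as possibly systemic, although the liver's role is untested.

On those rations, mutants may sicken and die, and we don't know how often or exactly why. Please feed freely instead, withdrawing chow from both groups for just 2-4 hours before one daily 5-minute session, and check body condition daily. On that schedule, expect both genotypes to improve similarly.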